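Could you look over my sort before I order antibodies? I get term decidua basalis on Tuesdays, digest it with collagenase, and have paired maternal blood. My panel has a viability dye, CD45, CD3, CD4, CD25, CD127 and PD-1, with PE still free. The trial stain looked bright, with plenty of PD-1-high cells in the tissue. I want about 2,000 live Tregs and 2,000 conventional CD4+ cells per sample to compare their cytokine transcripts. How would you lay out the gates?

Put CD26 in your PE channel. CD127 appears on some decidual Tregs, so cutting on it would send part of your target population to waste.

For the tissue, display live CD3+ CD4+ cells on CD25 versus CD26. Send the CD25-high CD26-low cells to the Treg tube, including any that carry CD127. Leave a strip unsorted beneath them, and send everything CD25-low/intermediate to the conventional tube.

Keep your PD-1-high cells wherever they fall. Both lineages raise PD-1 in decidua, and the FOXP3-negative ones look more like conventional effectors than a separate regulatory subset. They express interferon-gamma and granzymes, so dropping them would skew your cytokine comparison.

For the blood, stay with CD25-high CD127-low versus CD25-low CD127-positive.

This advice rests on few donors, and not every lab finds the same, so spend a few Tuesdays testing it. Surface-stain leftover digest, fix it, and add FOXP3 and Helios antibodies. For both the CD26 and CD127 gates, ask what share of gated cells are double-positive and what share of all double-positive CD4+ cells you captured. Set boundaries using both answers, then restain samples from both tubes, expecting some contamination.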